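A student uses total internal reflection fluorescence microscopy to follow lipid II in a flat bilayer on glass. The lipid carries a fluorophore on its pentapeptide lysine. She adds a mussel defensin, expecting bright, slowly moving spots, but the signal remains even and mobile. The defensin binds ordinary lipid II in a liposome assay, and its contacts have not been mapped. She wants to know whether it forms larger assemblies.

She should move the fluorophore to the distal end of the isoprenyl tail and verify the outcome with unlabelled lipid II.

**1. Why is her present result inconclusive?**

The defensin may use the pentapeptide, in which case a dye there could obstruct binding or later assembly. That risk belongs to the probe, so it applies to flat bilayers just as it does to vesicles. Evidence for it comes from only one ligand, so she should compare both positions herself.

**2. Would showing that the defensin binds her current probe settle the matter?**

No. Comparing binding to labelled and native lipid is useful, but a complex can form and still fail to join others. Finding a mobile lysine side chain would not settle it either, since the stem backbone could still be engaged.

**3. Which experiments should she run?**

She should click an alkyne dye onto omega-azido lipid II and record the bilayer before and after adding defensin. Because this label could disturb a ligand that grips the tail, she should also seek assemblies by atomic force microscopy at 1 mol% native lipid II, using bilayers without it as controls.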